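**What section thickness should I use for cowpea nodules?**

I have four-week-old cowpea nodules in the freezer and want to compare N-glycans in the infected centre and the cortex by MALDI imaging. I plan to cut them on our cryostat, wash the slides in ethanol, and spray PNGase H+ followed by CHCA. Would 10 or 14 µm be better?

These images form when enzyme frees glycans from proteins held in the tissue. Unfixed sections may give nothing at either thickness, probably because the proteins wash out or stay inaccessible. Put intact nodules in 10% formalin for 24 hours, embed in paraffin and cut at 7 µm. Dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3. Then dry without a water exchange, keeping the acidity your enzyme needs. Reports are few and labs disagree, so verify glycan signal on one cowpea section first.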